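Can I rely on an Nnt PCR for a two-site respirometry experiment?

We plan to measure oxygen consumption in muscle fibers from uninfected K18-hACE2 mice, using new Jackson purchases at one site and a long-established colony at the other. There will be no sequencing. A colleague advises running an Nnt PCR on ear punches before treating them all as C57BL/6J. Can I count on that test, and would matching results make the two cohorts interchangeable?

You can count on it to establish Nnt genotype, but a match does not make the cohorts interchangeable.

A PCR that distinguishes both alleles tells you whether each mouse has zero, one or two intact copies. You need that information because Jackson-derived K18-hACE2 mice can carry intact Nnt, probably inherited from their C57BL/6J × SJL/J founders. If your established colony has been repeatedly backcrossed to C57BL/6J, expect it to be largely deleted. The frequency in new purchases is not established, so a delivery note cannot answer the question.

Test the purchased mice and your colony's breeders, with known deleted and intact DNA in every run. Offspring of two verified deletion homozygotes can skip the test. Wherever the allele is segregating, type each animal.

The assay says nothing about other background loci, so run all experimental groups at both sites and keep site in the model. Then tabulate genotype by site and group. If it varies independently of them, add it as a covariate. If it follows site, report that confounding and estimate your effect within each site.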